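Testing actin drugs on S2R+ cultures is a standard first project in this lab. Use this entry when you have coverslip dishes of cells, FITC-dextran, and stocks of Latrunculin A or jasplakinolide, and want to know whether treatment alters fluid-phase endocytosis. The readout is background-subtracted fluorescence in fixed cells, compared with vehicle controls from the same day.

1. Pulse each dish for exactly 1 minute with 1–2 mg/mL dextran. Expect some 40% of internalized label to leave within 5 minutes. Latrunculin A slows this escape, so longer labeling hides its roughly twofold or greater reduction in entry.
2. Fix weak signals with better detection or more dextran, because added time lets exit distort the answer.
3. Include 3-, 5- and 10-minute pulses, keeping total treatment at 30 minutes so that exposure is comparable.
4. Measure exit before accepting any negative result. Load untreated cells for 2 hours, wash, and chase in dextran-free drug or vehicle, sampling closely for 5 minutes.
5. Apply 30 mM ammonium chloride after fixation, since acidity dims FITC and imitates loss.
6. Verify the timing, which rests on few experiments. Early control uptake should be roughly linear, and the pulse should be under 0.2/k, where k is the initial fractional loss per minute.
7. Plot treated/control against pulse duration for each drug, because drugs differ. A fading deficit with slower exit means that both directions are inhibited.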